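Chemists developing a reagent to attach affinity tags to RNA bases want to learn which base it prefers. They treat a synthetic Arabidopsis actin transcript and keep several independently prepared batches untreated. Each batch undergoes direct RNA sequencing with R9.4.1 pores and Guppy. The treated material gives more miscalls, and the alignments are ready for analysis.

Begin with how a tag becomes a miscall. It alters the current while it sits within a sensing region about five nucleotides long, putting several calls at risk. Which ones fail presumably depends on how fragile they were, and U calls are the most fragile. Although this mechanism is unproven, a tag on C can produce its largest overall rise at U. Totals by base, even corrected for background, could thus assign the reagent the wrong selectivity.

The useful signal is which individual sites change most. Since each site has its own starting error, define:

rate = mismatches / (matches + mismatches)

score = treated rate − mean untreated rate at the same site

Let the spread among untreated batches determine the required depth and the smallest credible score. Take the highest and lowest twentieth of the scores and work out the reference base composition of each group. Infer a preference for the base that is more frequent in the high group than in either the low group or the transcript. Require that it holds for other group sizes and is absent when untreated batches are compared.

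Transfer to a new tag is uncertain, and sparse tagging may go undetected. Check with RNA carrying the tag on a known base.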